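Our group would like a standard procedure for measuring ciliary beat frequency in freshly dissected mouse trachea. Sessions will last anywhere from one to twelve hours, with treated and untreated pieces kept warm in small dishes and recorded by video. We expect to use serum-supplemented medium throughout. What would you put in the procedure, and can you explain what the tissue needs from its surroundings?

Specify 150 mM NaCl with 4.15 mM KCl, adding 10 mM glucose for sessions over two hours. Dissect in it, hold at 37.5 °C without added CO₂, and image in about 100 µL. With glucose, frequency holds up for twelve hours much as it does in complete medium, so serum adds avoidable cost and unknowns. That evidence is preliminary, and splitting tracheas between the two liquids would reveal a large shortfall.

The effects are clearer than their explanations. Plain warm saline stops beating within six hours, potassium keeps it going, and glucose prevents later slowing. Glucose is probably fuel, but that is unproven, and you would include it either way.

Why no calcium, magnesium or buffer needs adding is less certain. The tissue may supply its own. This does affect practice, because large baths, perfusion or heavy washing might require them, so check those setups against medium first.

Frequency also rises about a third over six to twelve hours in either liquid. The cause is unsettled, but the response is the same regardless. Adopt the small, static bath, and pair every treatment with time-matched untreated tissue from the same mouse.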